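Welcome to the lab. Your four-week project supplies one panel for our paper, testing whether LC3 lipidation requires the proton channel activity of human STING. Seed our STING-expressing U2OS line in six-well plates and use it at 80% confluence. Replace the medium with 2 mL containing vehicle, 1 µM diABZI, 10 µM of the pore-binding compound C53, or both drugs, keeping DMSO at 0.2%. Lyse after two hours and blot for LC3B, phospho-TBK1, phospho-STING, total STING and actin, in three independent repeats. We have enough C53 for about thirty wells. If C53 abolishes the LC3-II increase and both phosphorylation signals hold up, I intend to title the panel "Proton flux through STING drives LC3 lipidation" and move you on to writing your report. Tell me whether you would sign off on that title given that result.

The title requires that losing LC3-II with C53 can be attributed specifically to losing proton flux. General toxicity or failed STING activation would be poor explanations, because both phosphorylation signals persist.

Which steps are exposed to the inhibitor under this schedule? Present from the start, it can act on ER exit, Golgi arrival and proton conduction alike, and a lysate made at two hours records only their combined outcome. Adding it after transport to the Golgi would narrow the possibilities considerably.

Nothing in the proposed blot would warn that the schedule matters, since phosphorylation usually accompanies successful transport. The warning comes from a small body of experimental work on C53 and could not be predicted from its binding site. When given with diABZI, it can divert STING into puncta that fail to reach the Golgi yet support both phosphorylations. That alone could account for lost lipidation. Not every laboratory finds this, so it should be tested here.

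The title should therefore wait. Stain STING and the Golgi marker GM130 at 0, 30, 60, 90 and 120 minutes, comparing diABZI alone with both drugs. If transport is blocked, give 1 µM diABZI first and add 10 µM C53 once STING has reached the Golgi but LC3 puncta have not formed, at roughly 60 minutes. Keep the two-hour lysis and three repeats, with coverslips to verify onward transport. If lipidation still fails, the panel can be titled "A STING pore blocker prevents LC3 lipidation after Golgi arrival."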